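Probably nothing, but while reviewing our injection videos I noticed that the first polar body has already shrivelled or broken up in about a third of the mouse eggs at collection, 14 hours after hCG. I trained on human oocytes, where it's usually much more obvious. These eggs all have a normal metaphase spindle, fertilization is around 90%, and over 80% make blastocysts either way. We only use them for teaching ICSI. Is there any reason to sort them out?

No, keep using them all. The mouse first polar body often degenerates within a few hours of extrusion, so a third looking shrivelled or fragmented at 14 hours after hCG is normal. Your spindles, fertilization and blastocyst rates confirm that the eggs are fine.

Two points are worth passing on to trainees:

- Even an intact polar body can move, so it is an unreliable guide to spindle position. Look for the clear patch or slight bulge at the cortex, and put that at 12 or 6 o'clock when injecting from 3.
- Fragments make polar body counts unreliable, so score fertilization by two pronuclei about six hours after injection.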